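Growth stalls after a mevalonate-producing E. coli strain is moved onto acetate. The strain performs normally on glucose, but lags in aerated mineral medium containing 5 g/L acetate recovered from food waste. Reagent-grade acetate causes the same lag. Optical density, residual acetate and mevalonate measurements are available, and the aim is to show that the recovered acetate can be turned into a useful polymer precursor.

Most people would first add 5–10 g/L yeast extract. Growth usually returns, but the product may then come almost entirely from the extract. A culture without acetate is the right way to detect that, yet it cannot restore conversion.

Try a defined supplement first. Keep the mineral medium well buffered, include trace metals and B vitamins, and supply about 0.9 g/L aspartate once, at the beginning. Start washed cells at OD600 0.5, and put only acetate in later feeds. Also try a host without ldhA and adhE, since aeration does not rule out a benefit.

Next, vary aspartate from zero to twice that amount, pairing each level with an acetate-free culture. Net yield is the extra mevalonate made with acetate divided by the acetate used. Settle on the lowest level that preserves this extra production.

Treat the recipe as provisional. It was developed for acetoin and butanediol, which derive from pyruvate, whereas mevalonate derives from acetyl-CoA. Before adopting it, check that production persists after aspartate is exhausted and that doubling the supplement leaves net production unchanged.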